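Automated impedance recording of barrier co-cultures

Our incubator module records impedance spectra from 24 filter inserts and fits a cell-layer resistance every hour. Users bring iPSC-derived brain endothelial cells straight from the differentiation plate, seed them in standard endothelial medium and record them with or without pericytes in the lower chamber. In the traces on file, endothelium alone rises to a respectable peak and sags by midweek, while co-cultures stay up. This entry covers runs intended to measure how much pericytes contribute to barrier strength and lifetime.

1. Release the endothelial cells with Accutase for 15–20 minutes and make one suspension in endothelial medium with **10 µM Y-27632, even if the cells were never frozen**. This step matters most. The ROCK inhibitor helps them attach and spread, and omitting it can cost about half their resistance. Pericytes repair that loss, so even a perfectly fitted trace can show recovery that looks like induction.
2. Seed inserts coated with collagen IV and fibronectin. Allow no pericytes on that surface, because they largely prevent sealing.
3. After 24 hours, put inhibitor-free endothelial medium in both chambers. Only then introduce pericytes below, at about one per five endothelial cells, so that they escape the drug.
4. Use endothelial medium in every position, since pericyte medium does not maintain the barrier.
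5. Reserve some cells before adding the drug in step 1, and run them with and without pericytes too. You need these arms because stressed layers can be confluent, stain normally for junctions and exceed 1,500 Ω·cm². If recovery itself interests you, also give untreated cells pericyte-conditioned endothelial medium.
6. Record duplicate inserts for seven days, and repeat with at least three independent differentiations to capture batch variation. Use TEER = (resistance − blank resistance) × membrane area, first checking whether the software has already applied either correction.
7. Report absolute peaks, together with traces divided by each differentiation's monoculture peak. Ratios alone would conceal a weak control.
8. Call the effect rescue if pericytes help only untreated cells and bring them near the treated monoculture. A rise above a high, steady treated monoculture supports added tightening.

The evidence covers few cell sources and leaves room for small true gains, so let step 5 settle the matter for your line. Do not extend this guidance to transcytosis or to primary or immortalized endothelium.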